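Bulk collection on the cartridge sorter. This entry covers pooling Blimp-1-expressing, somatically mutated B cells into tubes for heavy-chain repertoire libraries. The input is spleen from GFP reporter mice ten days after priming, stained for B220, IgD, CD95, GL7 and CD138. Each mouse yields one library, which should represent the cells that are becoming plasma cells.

Cells with little GL7 include two populations that a pooled library cannot separate afterward.

1. Plot GL7 against GFP for all B220-positive, IgD-low, CD95-positive cells, because GL7 apparently declines as Blimp-1 increases.
2. Collect GL7-positive reporter cells plus GL7-low or negative bright cells, since a strict GL7 gate loses this second mutated group.
3. Reject GL7-negative dim cells and B220-intermediate, CD138-positive plasma cells, because both contribute mostly germline reads.
4. Sequence small separate aliquots of kept and rejected fractions before pooling, as the evidence for these boundaries is limited.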